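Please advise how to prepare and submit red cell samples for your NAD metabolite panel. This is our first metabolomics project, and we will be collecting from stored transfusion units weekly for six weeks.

I don't run a panel myself, so confirm this typical protocol with your laboratory before collecting, especially if you need NADH and NADPH, which may require immediate extraction.

1. Mix each unit gently and withdraw 1 mL aseptically, discarding stagnant blood from the line. Avoid sealed segments, which age differently.
2. Measure haemoglobin and haematocrit for normalisation.
3. Snap freeze three 100 µL aliquots, unwashed, within ten minutes. Keep timing identical weekly.
4. Store at −80 °C. Never thaw before extraction, as lysis accelerates NAD+ breakdown.
5. Ship everything together on dry ice, listing unit, storage day, additive solution and volume.

Aim for at least six units, include a baseline and an additive blank, and request one randomised analytical batch.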